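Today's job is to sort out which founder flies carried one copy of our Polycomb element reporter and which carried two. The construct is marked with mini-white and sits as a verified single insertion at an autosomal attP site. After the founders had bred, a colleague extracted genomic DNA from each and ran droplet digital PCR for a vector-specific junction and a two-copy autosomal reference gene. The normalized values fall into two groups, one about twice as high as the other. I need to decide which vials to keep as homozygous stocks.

The usual approach is to expect twice the signal from two copies, and that is unreliable when the signal is mini-white eye pigment. Depending on the site, the reporter alone can give far more than double in homozygotes, while a Polycomb element can pull the value back down. To measure that silencing, I would need the test line's heterozygote/homozygote pigment ratio divided by that of an empty reporter at the same site.

These numbers, though, come from genomic DNA. Pairing can change how strongly a transgene is expressed, but it does not change how many copies the fly inherited. No pigment enters this measurement, so twofold is the correct expectation and I can call the genotypes in the normal way.

1. I will check that each well has enough accepted droplets, that positives and negatives separate cleanly, and that the reaction is not saturated.
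2. I will check the no-template wells for contamination and confirm that the junction assay gives no signal from flies without the insertion.
3. I will take the Poisson-corrected concentrations and calculate copies per diploid genome as 2 × (junction concentration / reference concentration).
4. I will call values near 1 heterozygous and values near 2 homozygous. Any sample with an intermediate value or a wide confidence interval will be rerun beside a known heterozygote.
5. I will match the calls to the crossing records and keep vials in which both parents had two copies, provided the mother was collected as a virgin.

I will not overrule a clean DNA call because a fly's eyes looked unexpectedly pale or dark. There is also no reason to build an empty reporter line for this job, since the reference gene already supplies the baseline I need.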